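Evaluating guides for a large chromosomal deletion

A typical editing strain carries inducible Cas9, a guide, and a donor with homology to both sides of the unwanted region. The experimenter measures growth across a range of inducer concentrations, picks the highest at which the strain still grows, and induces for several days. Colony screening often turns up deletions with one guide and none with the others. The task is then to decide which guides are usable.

That decision should wait until the unproductive guides have had a brief, strong induction. A growth curve measures tolerance of continuous Cas9 expression. Cells can survive a considerably higher dose for one generation and recover once it is removed. Mild induction may suffice for a strong guide while supplying too little Cas9 for a weak one.

First grow the strain under selection without inducer. Wash it into fresh medium containing about five times the growth-arresting concentration, provided the Cas9-free parent tolerates that much. Omit selection for any marker lost during repair. After one generation, plate without inducer, then verify candidates by sequencing and by PCR from outside the homology arms. Screen about 3/p colonies for a 95% chance of finding a deletion of frequency p.

These settings rest on limited evidence. Try several pulse concentrations beside uninduced and mildly induced controls, and choose the highest deletion frequency that leaves enough colonies. Some guides will still fail, and no gain should be expected if the inducer itself is toxic, the promoter is saturated, or repair is limiting.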